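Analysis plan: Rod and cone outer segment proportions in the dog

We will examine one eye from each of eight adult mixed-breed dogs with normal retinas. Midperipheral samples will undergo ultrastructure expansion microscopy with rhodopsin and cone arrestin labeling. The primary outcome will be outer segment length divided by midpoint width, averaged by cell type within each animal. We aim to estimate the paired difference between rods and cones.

Samples will qualify only if the eyecup received 4% paraformaldehyde for 3 hours and 2% for 24 hours before punching and peeling. This improves outer segment preservation, with expansion remaining around fourfold. Fifteen-minute fixation produces severe damage and nonuniform swelling, which corrupts proportions and cannot be corrected by a single scale factor. The required order covers injury during either dissection or gel processing, as the responsible stage is undetermined. Normal ciliary widths will not count as evidence of intact outer segments. Briefly fixed tissue will be excluded from the primary analysis.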